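Someone sorting microglia, the brain's immune cells, would naturally assume that activated cells show plenty of the surface marker CD11b. Yet after developmental loss of the actin regulator Arp2/3, some look activated while losing much of it, for unknown reasons. The usual selection risks discarding the most altered cells.

Tumour immunologists face something similar when counting T cells with tetramers, probes that bind antigen receptors. After vaccination against a self antigen, these can miss impaired cells, probably because their receptors are too sparse or weak. In both cases, the condition under study affects who gets counted.

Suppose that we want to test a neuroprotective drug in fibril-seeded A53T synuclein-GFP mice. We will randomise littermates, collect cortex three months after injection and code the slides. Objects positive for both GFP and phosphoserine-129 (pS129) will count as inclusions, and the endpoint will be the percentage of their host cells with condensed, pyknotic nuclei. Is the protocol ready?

Not yet, because a stain controls entry to a count of injury, and injured cells may fail that test. Here pS129 stands where CD11b and the tetramer stood. A small subset of inclusions lacks it, for no known reason, and these often accompany pyknotic nuclei. Death will be understated, and any protection of those cells will go unseen.

Call inclusions from intense, compact or flame-shaped GFP with the pS129 channel hidden, using thresholds set on unseeded transgenic mice. Then score pyknosis and pS129 separately, and divide by all GFP-defined host cells. Stain adjacent sections for NeuN and GFAP, and report neurons and astrocytes apart. By three months, long-lived astrocytes can hold most inclusions and mask heavy neuronal loss.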